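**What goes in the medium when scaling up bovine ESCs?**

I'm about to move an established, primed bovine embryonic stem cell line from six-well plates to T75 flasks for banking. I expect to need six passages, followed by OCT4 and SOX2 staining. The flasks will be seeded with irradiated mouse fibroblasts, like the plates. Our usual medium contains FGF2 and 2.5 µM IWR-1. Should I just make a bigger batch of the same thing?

Yes, make the same medium, including the IWR-1.

The time to question that ingredient is when the cells' environment really changes. After adaptation to vitronectin with FGF2 and Activin A, for example, lines like yours can hold on to OCT4 and SOX2 without it for four to five passages. Experience with that is mixed across labs, so people making that switch should compare their own cells with and without the inhibitor.

Your flasks, though, will contain mouse feeders and the medium you already use. In those conditions, taking IWR-1 away makes the cells lose both markers within four to five passages, which is before you would finish expanding them. A larger vessel gives you no reason to spend weeks on a withdrawal experiment.

Scale the feeder number and medium volume to the growth area, seed at your normal density, and feed on your normal schedule. Keep IWR-1 at 2.5 µM throughout, stain a sample at the final passage as planned, and freeze your bank.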